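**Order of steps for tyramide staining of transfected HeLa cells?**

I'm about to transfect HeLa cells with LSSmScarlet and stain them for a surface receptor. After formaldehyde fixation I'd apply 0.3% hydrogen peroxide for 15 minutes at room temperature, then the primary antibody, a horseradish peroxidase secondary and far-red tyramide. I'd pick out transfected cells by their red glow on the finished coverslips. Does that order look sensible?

**Best answer:** The order is conventional, but your peroxide block completely darkens purified LSSmScarlet in phosphate-buffered saline (PBS). How much of that applies after fixation is an open question. Any sizeable loss would make transfected cells pass for untransfected ones.

Spend two fixed coverslips on it. Image both, put one through the block, and hold the other in PBS for the same time. Wash, find the same cells, and image without changing anything. Calculate after divided by before, with background subtracted from each, and tally the cells you can detect.

If the coverslips agree, keep your protocol and confirm on one fully stained coverslip.

If the peroxide one falls behind, the first thing to try is a far-red dye-conjugated secondary with no block. Should you need the amplification, try tyramide unblocked, with a control lacking the peroxidase conjugate to show background. Put the tyramide buffer through the same imaging test, because it contains a little peroxide too. If you can't do without the block, capture the red channel beforehand and align the images afterwards.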